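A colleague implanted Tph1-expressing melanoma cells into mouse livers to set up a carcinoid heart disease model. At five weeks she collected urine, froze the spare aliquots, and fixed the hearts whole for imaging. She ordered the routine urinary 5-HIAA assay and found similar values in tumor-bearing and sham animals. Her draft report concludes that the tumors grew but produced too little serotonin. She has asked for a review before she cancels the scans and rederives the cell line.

Testing 5-HIAA follows clinical practice, but in these mice it can stay close to sham levels while the right heart valves are remodeling. Her result therefore cannot show that the model failed. Mice can glucuronidate serotonin, which may divert the excess away from 5-HIAA, although this has not been tested in the model. She should keep the scans and measure serotonin itself.

1. She should confirm that the aliquots came from individual 24-hour metabolic cage collections and were frozen promptly.
2. The thawed urine needs centrifuging at 2,000 × g for ten minutes at 4°C, followed by acidification to pH 2–3.
3. Because only traces are expected, she should use some sham urine to establish the quantification limit and dilution.
4. She can then assay unconjugated serotonin by C18 HPLC with electrochemical detection against 50–5,000 nM standards. LC-MS/MS with deuterated serotonin is a reasonable alternative.
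5. With creatinine from the same aliquot, she should calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] and compare it with the concurrent shams. A working model may show a severalfold rise in the unlogged ratio.
6. Finally, she should plot each value against tricuspid and pulmonary valve volumes and verify that the left valves are spared.

Switching to blood next time would be a poor remedy. Peripheral samples may show no increase, probably because the lungs remove serotonin first, and right ventricular puncture endangers the structures she wants to image.

This recommendation rests on limited evidence, and experience elsewhere is mixed, so she should keep 5-HIAA as a secondary readout and see which marker follows her valves. A correlation across pooled groups will not establish a dose response. In any repeat, she should enroll about ten mice per group to retain seven, and add unmodified tumors to check for nonspecific effects.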